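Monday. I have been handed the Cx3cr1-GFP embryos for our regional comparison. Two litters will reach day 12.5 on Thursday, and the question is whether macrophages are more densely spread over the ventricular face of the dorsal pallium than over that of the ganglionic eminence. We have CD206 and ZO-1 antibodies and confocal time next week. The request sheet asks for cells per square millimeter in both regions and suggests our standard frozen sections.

What would keep these cells in place while I process them? They adhere to the lining, but have only fluid on their other side. On frozen sections they come away and heap up on the slide, so I would undercount and mistake attached cells for floaters. Staining naked slices in wells is no better. Some patches stay populated while others empty, which could hand me a convincing but false regional difference. I cannot scale that away, or trust careful pipetting to prevent it.

So the surface needs a gel cover before it meets any staining solution. I will fix the brains, starting with 4% paraformaldehyde, block them in agarose without opening the ventricles, and cut at about 500 µm on the vibratome. That first block supports only the outside. The step I must get right is the second embedding, with almost no moving or rinsing beforehand. I will have 2–3% low-melting agarose waiting near 37°C, drop it softly onto each slice, lay on a coverslip, and take that off when the gel is firm.

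CD206 and ZO-1 staining then happens inside the gel. GFP saves me from needing Iba1. I will use the first few brains to settle fixation and gel strength and to try incubations of one to three days, plotting intensity against depth to find the evenly stained range.

My stacks will stay inside that range and clear of both cut faces. For each region I will divide attached cells by lining area. Loose luminal cells get their own column, and cells in the wall go per volume.

The approach has had little validation, particularly for somewhere as deep as the eminence, where live two-photon imaging is unlikely to help me. I will therefore image GFP in both regions before and after staining, and watch for bald areas, clumps and cells on the glass.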